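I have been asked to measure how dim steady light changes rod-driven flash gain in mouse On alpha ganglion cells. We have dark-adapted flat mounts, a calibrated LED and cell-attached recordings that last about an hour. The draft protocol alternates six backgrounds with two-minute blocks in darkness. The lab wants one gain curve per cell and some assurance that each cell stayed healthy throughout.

Flash gain in darkness can depend on what light the retina has already seen. In macaque On parasol cells, the circuit suppresses weak dark responses, and that suppression appears to weaken after exposure, even with negligible bleaching. If my cells behave similarly, inflated late dark responses could hide a decline. I cannot assume this carries over to mouse, so I need to check.

I will record several flash strengths in darkness first, using unexposed tissue. Next I will find a dim background where doubling the flash doubles the response and repeated blocks agree, starting near 0.05 isomerizations per rod per second. That becomes my reference, revisited with an identical flash after every test background. Gain will be the baseline-subtracted response divided by flash strength, and I will drop stretches where reference gain stays shifted beyond its trial-to-trial uncertainty.

In pilot cells, I will also repeat the dark series at the end. If it changes while the reference holds, darkness is an unreliable health check here too. Any dark normalization will use only the opening series.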